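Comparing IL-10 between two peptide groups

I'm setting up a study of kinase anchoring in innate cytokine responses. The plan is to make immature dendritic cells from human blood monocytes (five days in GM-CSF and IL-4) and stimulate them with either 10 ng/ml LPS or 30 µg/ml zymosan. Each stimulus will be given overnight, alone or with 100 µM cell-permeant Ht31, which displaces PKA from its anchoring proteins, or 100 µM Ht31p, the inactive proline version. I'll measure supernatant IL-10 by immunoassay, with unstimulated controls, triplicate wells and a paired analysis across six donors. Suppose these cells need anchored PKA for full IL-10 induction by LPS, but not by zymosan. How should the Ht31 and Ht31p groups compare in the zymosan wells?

The two groups should give about the same IL-10. Both should be well above the unstimulated wells and close to zymosan alone, with Ht31-to-Ht31p ratios scattering around one across your six donors.

Ht31 competes with anchoring proteins for the regulatory subunits of PKA, while the prolines in Ht31p disrupt the helix needed for that binding. If zymosan, acting largely through Dectin-1 and TLR2, can induce IL-10 fully without anchored PKA, displacing the kinase costs that response nothing. The difference should appear in the LPS wells, where Ht31 would lower IL-10 relative to Ht31p.

An overnight exposure to 100 µM peptide does raise the thought that dying cells might secrete less. To open a gap in the zymosan wells, though, Ht31 would have to kill a substantial share of the cells while Ht31p spared them. The dose is at the upper end of the usual working range, and the control carries the same load of a nearly identical cell-permeant peptide, so most nonspecific stress should be shared. These cells also make much of their IL-10 within roughly the first half day, and it stays in the supernatant, so modest late cell loss would change the total very little. I would not expect toxicity to alter the comparison.

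Absolute IL-10 may vary severalfold between donors, which your paired analysis handles. Within each donor, expect the two zymosan groups to track each other.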